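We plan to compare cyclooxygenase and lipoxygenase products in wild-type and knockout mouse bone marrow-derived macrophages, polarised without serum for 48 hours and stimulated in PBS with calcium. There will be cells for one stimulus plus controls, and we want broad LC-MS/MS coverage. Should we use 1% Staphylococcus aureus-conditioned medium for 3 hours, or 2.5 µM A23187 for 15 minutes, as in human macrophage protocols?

Most people would worry about lipids from serum, but yours is gone two days before sampling.

Look instead at where the stimulus earned its reputation. An input that suffices in one system can leave another, perfectly capable, at baseline. Filaments strong enough to make a rat withdraw its paw often draw no flinch from its chin while it feeds, although stiffer ones do.

With the human-cell protocol, minor products might likewise be undetectable in both genotypes, hiding any effect of your knockout.

I would choose the conditioned medium. In these macrophages ionophore can be weak, whereas the medium can give substantially more COX and 5-, 12- and 15-LOX products, perhaps because activation lasts longer. Use one ready-made, sterile-filtered batch, adding 15 µL per 1.5 mL for 3 hours at 37 °C. Findings are mixed across labs, so confirm induction of each class over wells given 1% uninoculated broth, run a cell-free blank and check viability. If induction is feeble, titrate the batch's dose and timing.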